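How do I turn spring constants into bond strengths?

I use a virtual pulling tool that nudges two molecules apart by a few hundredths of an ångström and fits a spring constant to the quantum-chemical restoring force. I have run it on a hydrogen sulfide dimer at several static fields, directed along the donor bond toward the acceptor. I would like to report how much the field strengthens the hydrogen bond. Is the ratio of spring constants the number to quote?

Your tool samples only the bottom of the well, so that ratio tells you how the curvature changes. The energy needed to escape can change quite differently. Switching to the resting distance won't solve this, since contacts in a field can keep nearly the same length as binding increases.

Release the pulling restraint and optimize the same conformer at each field. Then optimize the separate molecules with that field still on and their dipoles aligned. Quote D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), and compare it with D(0). Mention that it includes the cost of distorting and turning the monomers. If you switch the field off for the fragments, their individual stabilization gets counted as hydrogen bonding.

Back this up with the donor S–H stretching shift, ν(F) − ν(0), using the isolated molecule as a control. Skip the bends, whose direction of shift varies between dimers. An increasing red shift is qualitative corroboration above roughly 0.5 V/Å, but around that field it can occur with little or no strengthening. Evidence for that boundary is limited, so plot your shifts against D and go with the energy wherever they disagree.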